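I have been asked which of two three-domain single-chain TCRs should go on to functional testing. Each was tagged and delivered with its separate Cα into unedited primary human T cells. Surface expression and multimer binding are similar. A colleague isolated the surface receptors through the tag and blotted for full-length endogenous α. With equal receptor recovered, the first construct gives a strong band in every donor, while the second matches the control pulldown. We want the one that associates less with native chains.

I should recommend the second construct and take the blots at face value.

Before writing that down, I asked myself whether the assay could have forced the association. That happens when a single-chain receptor and an α are expressed by themselves in a TCR-negative line. The α has no β to join, the receptor has no Cα, and almost any α ends up carrying it to the surface. Had the data come from such cells, I would want both competitors added before counting anything against a candidate.

These are unedited primary T cells, though. Their own full-length β chains were available to capture α, and the intended Cα was delivered with each construct. The band therefore reflects association that has already survived the relevant competition. Rebuilding those conditions in a cell line would not improve this choice.

Recovery is matched, the control is clean and the donors agree, so the ordinary comparison holds. I will report lower α association for the second construct, make no claim about clinical safety, and schedule its functional tests.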